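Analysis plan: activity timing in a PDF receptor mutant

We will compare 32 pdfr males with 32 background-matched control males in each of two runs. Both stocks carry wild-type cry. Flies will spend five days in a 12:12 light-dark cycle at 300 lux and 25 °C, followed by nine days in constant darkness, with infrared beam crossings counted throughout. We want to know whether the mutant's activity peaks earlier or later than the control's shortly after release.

The usual first choice is to compare mean peak times under a single lighting protocol, and that is appropriate here. It becomes misleading when flies lacking both CRY and PDF signaling are recorded in constant light. Their phase depends on brightness, so an apparent delay can vanish or reverse, and several intensities are needed. Our flies have CRY and are measured in darkness, where there is no ongoing light to set the peak. We will therefore use one protocol.

1. We will distribute both genotypes across monitors, keep entrainment and temperature identical, and exclude flies that die during recording.
2. We will fit a cosine to each fly's activity on the second day of darkness and express its peak in hours after projected lights-on. An early day is preferable because many pdfr flies lose rhythmicity later. Flies without a discernible peak will be counted but assigned no phase.
3. We will report the fraction rhythmic over days three to nine and the periods of rhythmic flies. A shorter period makes peaks progressively earlier, so even a day-two difference may include drift.
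4. We will calculate each genotype's circular mean, which handles peaks on either side of hour zero correctly. The mutant-minus-control difference, d, will be wrapped as ((d + 12) mod 24) − 12. Negative values mean that the mutant peaks earlier.
5. We will resample flies within each genotype and run, recalculating the difference each time, to obtain 95% bootstrap intervals.
6. We will show the two runs separately and check that they agree in direction.

If both intervals lie on the same side of zero, we will report that pdfr activity peaked earlier or later, by the estimated amount, on day two of darkness after this entrainment. The conclusion will concern behavior, since a claim about the molecular clock would require measurements in clock neurons.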